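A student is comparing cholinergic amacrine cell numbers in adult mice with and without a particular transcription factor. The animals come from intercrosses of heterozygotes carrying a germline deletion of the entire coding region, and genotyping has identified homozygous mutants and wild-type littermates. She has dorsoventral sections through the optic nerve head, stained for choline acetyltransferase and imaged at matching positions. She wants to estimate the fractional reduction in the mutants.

Count the existing dorsoventral sections and compare the genotypes directly. The justification follows from what contributes to a count.

Suppose a control field contains N cells of the chosen type. In a mutant, a fraction f of their precursors lacks the gene, and a fraction L of those consequently fails to yield a surviving cell. For a cell-autonomous effect, the expected mutant count is

M = N(1 − f) + Nf(1 − L) = N(1 − fL).

The measured reduction, 1 − M/N, therefore equals fL.

Section plane becomes a concern when f changes across the eye. That can happen in Rx-cre conditional mutants, where deletion may be complete only in nasal retina and a dorsoventral cut passes through cells that escaped. These mice, however, inherited two deleted alleles. Every cell lacks the gene, so f = 1 everywhere and L = 1 − M/N.

Average the matched fields within each mouse, calculate M and N from those averages, and estimate uncertainty with animals as the replicates. Recutting would reach no better-deleted tissue.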